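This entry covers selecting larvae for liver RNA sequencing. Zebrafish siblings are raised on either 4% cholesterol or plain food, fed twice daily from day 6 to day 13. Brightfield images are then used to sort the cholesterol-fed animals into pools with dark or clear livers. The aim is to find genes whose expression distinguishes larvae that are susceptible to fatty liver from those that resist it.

1. Move all larvae to clean, food-free water after the day 13 meal, and wait about 48 hours before sorting. Opacity takes two days of fasting to become consistent. Sorting at once, or after only 24 hours, can put a quarter to a third of responders into the "resistant" pool.
2. Follow some larvae in separate wells at 0, 24 and 48 hours, because support for this timing is limited and stocks vary.
3. On day 15, anesthetize and image with fixed lighting and camera settings. Divide mean liver gray value by that of adjacent muscle to support each visual call. Lower means darker.
4. Require clear livers in equally fasted controls, since starvation alone can cause steatosis.
5. Stain spare larvae with Oil Red O, because darkness is only indirect evidence of lipid.
6. Form the pools only now. Expect few clear larvae on cholesterol, and compare the diets instead if too few remain.
7. Label the phenotype as fasting-associated steatosis and record the fast's length, because fasting also changes gene expression.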